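Things that we call switched off are often merely turned down. Fly anatomists use a repressor, GAL80, to remove labelling from unwanted neurons. Whole groups can stay labelled, probably because the balance of repressor and activator varies between cells, and their branches get credited to the wrong neuron.

Other fly workers use a drug-stabilised repressor to postpone gene knockdown until adulthood. At 25°C it leaks, so developmental injury passes for rapid adult degeneration, and even a blank reporter cannot exclude this. In each case, leftover activity gets attributed to something else.

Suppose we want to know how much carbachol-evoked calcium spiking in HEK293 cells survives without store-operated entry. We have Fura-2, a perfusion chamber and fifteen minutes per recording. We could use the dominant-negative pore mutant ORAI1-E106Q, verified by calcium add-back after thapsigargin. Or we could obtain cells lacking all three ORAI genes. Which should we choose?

The first route leaves the machinery present and trusts an inhibitor, so any escape will be counted as independence. Our mutant corresponds to the repressor, and our add-back to that reassuring reporter. Influx below the dye's detection limit probably refills stores enough for further spikes, and we would overestimate what cells can do without entry.

Choose the triple knockout, because a flat add-back cannot certify a complete block. E106Q can leave HEK293 cells oscillating, although it largely silences HSG salivary cells. Record knockout and control together in 2 mM calcium with 10 µM carbachol. If you also run the mutant, see whether the entry blocker Gd3+, at 5 µM, removes its remaining spikes.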